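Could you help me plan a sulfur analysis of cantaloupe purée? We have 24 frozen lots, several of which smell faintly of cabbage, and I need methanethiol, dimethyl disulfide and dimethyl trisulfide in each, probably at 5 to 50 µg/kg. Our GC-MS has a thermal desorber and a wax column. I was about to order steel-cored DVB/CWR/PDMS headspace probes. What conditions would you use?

A carbon-containing probe is the usual pick for small volatiles, but coating alone does not predict thiol recovery. Steel-cored probes can miss methanethiol far above your range and may exaggerate polysulfides. Oxidation on steel is a possible, unproven cause.

Use a thin-film SPME device for surface area together with one glass-jacketed PDMS stir bar for capacity.

1. Condition both under nitrogen at 230 °C for one hour, or three hours between uses.
2. Seal 3 g of purée and internal standard in a 20 mL vial, suspending both devices at a fixed headspace depth.
3. Extract unstirred for 150 minutes at 40 °C.
4. Desorb them in one tube, splitless, finishing with five minutes at 240 °C. Trap on Tenax TA at −10 °C, then inject splitless at 240 °C.
5. Calibrate in cantaloupe purée.

Results are mixed across laboratories, so check the sampler before running your lots. Spike methanethiol alone near 10 µg/kg, and look for its peak and for any rise in either polysulfide. High spikes can hide failure, and mixed standards conceal conversion.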